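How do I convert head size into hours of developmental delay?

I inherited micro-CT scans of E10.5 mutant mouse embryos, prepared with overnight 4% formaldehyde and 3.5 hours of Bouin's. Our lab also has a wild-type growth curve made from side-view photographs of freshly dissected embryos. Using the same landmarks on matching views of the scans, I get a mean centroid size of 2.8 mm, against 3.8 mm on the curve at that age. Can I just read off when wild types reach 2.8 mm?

Convert your values to fresh size first, because the apparent delay could come entirely from the fixative. Your curve describes unfixed tissue, while Bouin's can reduce a head's linear dimensions by upwards of a quarter.

The working formula is fresh centroid size = measured centroid size ÷ 0.735. Your 2.8 mm becomes about 3.8 mm, right on the curve. Adding a stock 10–20% would give only 3.1–3.4 mm and leave an apparent lag. Adding back the percentage lost also undercorrects, as does taking a cube root, since centroid size is linear.

The evidence behind this number is narrow, and not every lab sees the same effect. I would verify it like this:

1. Collect litters, ideally including mutants, and stage them by tail somites. Share each litter between the inherited protocol and any replacement fixatives.
2. Take submerged photographs of each embryo fresh, fixed and after its scan, keeping the resting position constant.
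3. Digitize identical landmarks. Mean centroid size at each step over the fresh mean gives your retention factor.
4. Assess shape by superimposing landmarks, regressing out somite stage, and computing each specimen's Procrustes distance from its own fresh configuration.
5. On different days, reposition and remeasure around ten specimens. Processing changes should exceed that error. Remember that a fixed embryo may simply lie differently.

Now divide the archived sizes by your post-scan factor and read ages off the curve. Actual age minus that age is the apparent delay. Report it with the original size, divisor and rounded fresh estimate, and don't assume the divisor holds at other stages.

For new material, formaldehyde–glutaraldehyde sacrifices only some 2–8% of size. Avoid choosing on size alone, though, since heads in the 1% glutaraldehyde mixture can distort in air, possibly by sagging. Overnight 4% formaldehyde with 5% glutaraldehyde, then an hour in iodinated contrast agent, is a sensible first choice for shape.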